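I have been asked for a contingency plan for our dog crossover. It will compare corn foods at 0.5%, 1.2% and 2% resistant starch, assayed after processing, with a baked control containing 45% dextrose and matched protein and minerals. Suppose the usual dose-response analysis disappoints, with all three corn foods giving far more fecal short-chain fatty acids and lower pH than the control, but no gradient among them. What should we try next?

The first suggestion will be that cooking erased the differences between foods, but our levels refer to the finished products. What strikes me is that the only step in the response would fall exactly where a second ingredient changes. When all doses sit equally far from a control made with a substitute, the substitute may have displaced the control while the doses did very little.

Ours is nearly half sugar. Such a load can give dogs diarrhea, probably through osmosis, and bring high fecal pH, low fatty acids and a different microbiota with it. Meanwhile, tolerated corn foods can look almost identical across a fourfold range like ours. I might wrongly decide that the benefit saturates below 0.5% and spend another trial on smaller doses.

So the next move is to examine the dogs' records, particularly as other groups' results are mixed and I cannot assume that ours will react. I will have stools scored daily from 1 (liquid) to 5 (hard), with 3.5–4 as the target, and log dry matter, intake and weight. Fecal mass will not do, because liquid stool escapes collection. If the control causes diarrhea, correcting for dry matter will not rescue it. I will report the illness as the likely source of the gap and analyze the tolerated foods separately. Any follow-up should use a thoroughly extruded starch control, piloted first, and a wider range of resistant starch.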